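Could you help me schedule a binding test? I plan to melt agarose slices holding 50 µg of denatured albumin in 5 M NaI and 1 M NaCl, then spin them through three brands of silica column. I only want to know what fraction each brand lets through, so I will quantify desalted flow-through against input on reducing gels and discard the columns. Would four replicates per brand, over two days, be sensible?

Heating a sample before capturing it can make it difficult to release, and that may well happen here. Protein melted in iodide without a thiol apparently clings to silica through elution, possibly because oxidation crosslinks it.

To mislead you, though, this would have to affect something that you measure. Adding reductant before the melt improves elution without lessening flow-through losses, and your measurement is complete before elution would begin. Albumin that is stuck for good and albumin that could be released both count, correctly, as bound.

Go ahead with your mixture unchanged. Four replicates is a reasonable start. Run two of each brand per day, load equal proportions, and put an input dilution series on every gel.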